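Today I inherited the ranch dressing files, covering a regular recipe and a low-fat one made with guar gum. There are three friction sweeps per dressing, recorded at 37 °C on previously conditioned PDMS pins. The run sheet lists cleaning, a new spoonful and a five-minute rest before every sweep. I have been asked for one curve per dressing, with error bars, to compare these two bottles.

Ordinarily I would average the three sweeps, which misleads when they all come from one loading. A thickened dressing changes as it is worked, and its later curves can drift toward the full-fat ones. Here, though, every sweep began with a new spoonful. All three are therefore first sweeps with the same history, and they are proper replicates of that bottle.

I will take the usual mean and standard deviation at each speed, plot both dressings against log speed, and describe the result as the lubrication of nearly intact dressing.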